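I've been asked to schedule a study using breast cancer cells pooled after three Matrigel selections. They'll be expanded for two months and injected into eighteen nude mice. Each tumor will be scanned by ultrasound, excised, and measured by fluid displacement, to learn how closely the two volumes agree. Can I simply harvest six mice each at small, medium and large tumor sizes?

An uncloned population will be growing for weeks under new conditions, so its faster members may crowd out the rest. Invasion-enriched lines can retain parental-like cells that go on to build nearly the whole tumor. That would mislead me if I attributed the growth to invasive cells.

But what will I actually claim? Only that two measurements of the same lump agree or disagree. Whichever cells build it, displacement supplies its reference volume. A takeover could happen in every mouse and each comparison would still be valid, so ancestry tracking adds nothing here.

I'll book the three harvests by size, scan immediately before excision, and plot each paired difference against the pair's mean.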